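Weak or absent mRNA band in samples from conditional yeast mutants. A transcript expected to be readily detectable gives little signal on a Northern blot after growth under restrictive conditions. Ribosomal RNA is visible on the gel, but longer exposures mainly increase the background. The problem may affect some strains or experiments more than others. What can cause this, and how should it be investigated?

Most often the transcript really has been depleted. Many conditional mutations reduce mRNA synthesis or stability, and a shift to 37°C itself transiently represses many genes, especially those for ribosomal proteins. Because rRNA is stable, it can look normal throughout. Sample at 0, 5, 15, 30 and 60 minutes, then use the earliest point showing the mutant phenotype.

The next possibility is poor transfer or a weak probe, particularly if whole experiments fail. Stain the membrane with methylene blue to check transfer, and make a fresh probe if transfer is good. Partial degradation or uneven extraction is likelier when individual samples fail. Freeze pellets promptly and re-extract with hot acid phenol.

The quickest test is one blot carrying wild type and mutant under both conditions, plus a previously good RNA, at 10 to 20 µg per lane. Probe for the target and for SCR1, a stable loading control. Failure of the known good sample implicates detection, whereas loss confined to the shifted mutant points to biology. Loss in both shifted strains implicates the treatment.

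In export mutants such as mex67-5, the nuclear exosome can degrade retained mRNA. This may not hold for every transcript or strain, so check whether deleting the exosome nuclease gene RRP6 restores the band.

If the band is smeared upwards, try RNase H with oligo(dT), which collapses the long poly(A) tails seen in some export mutants. For signal that remains too weak, use an antisense riboprobe or random-primed RT-qPCR, since longer exposures will not help.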